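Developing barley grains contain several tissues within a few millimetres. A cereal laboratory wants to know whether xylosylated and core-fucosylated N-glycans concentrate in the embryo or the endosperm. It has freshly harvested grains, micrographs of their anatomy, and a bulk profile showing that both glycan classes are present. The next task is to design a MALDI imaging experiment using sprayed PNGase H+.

Begin by fixing the grains in 10% formalin for 24 hours and embedding them in paraffin. This follows from how the signal forms. Roughly, intensity is proportional to the glycan present, multiplied by the fractions retained, accessible and released. If any fraction approaches zero, even abundant glycans disappear.

Ordinary cryosections risk losing retention or access, because their proteins undergo washing and dehydration without crosslinks. Formalin anchors those proteins.

Access then requires removing the wax and loosening the crosslinks. Cut 7 µm sections, dewax and rehydrate them, and steam them for 30 minutes in citraconic buffer near pH 3.

Release depends on acidity, since PNGase H+ favours about pH 2.6. Consequently, skip the water exchange and desiccate the slides directly. Spray the enzyme at about 100 U/mL, keep the slides humid for two hours at 37°C, apply CHCA, and image in positive mode.

The mechanism is unproven, and findings across laboratories conflict. Try one grain first, checking that both expected glycan classes appear on the tissue and that cracks stay blank.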